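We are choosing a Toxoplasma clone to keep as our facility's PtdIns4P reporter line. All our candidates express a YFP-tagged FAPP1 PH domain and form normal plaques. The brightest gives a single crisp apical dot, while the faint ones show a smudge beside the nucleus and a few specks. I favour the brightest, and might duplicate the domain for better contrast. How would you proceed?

Choose a faint clone whose dense granules match those of untransfected parasites, and keep the domain single. At high levels, FAPP1 can generate an apical mass of small vesicles filled with granule cargo. Plaques will not reveal it. Lipid sequestration is the likely, though unproven, cause, and a second domain should make it worse. Your smudge and specks are probably closer to the native pattern.

1. Rank the clones by total fluorescence. Image FAPP1 live, as fixation disperses it.
2. Stain parallel coverslips for GRA3, including the untransfected strain and a non-binding probe control. This step decides your choice.
3. From GRA3 alone, classify granules as dispersed, clustered or absent. Cover at least 50 vacuoles per line in each of three replicates, and reject clones with more clustering than the untransfected strain, where it should be rare.
4. If none passes, switch to the weaker binder GOLPH3, repeat the scoring and check its position against the trans-Golgi marker TgSORTLR.

If you rebuild the line, add an auxin degron and select clones with the probe suppressed. Recheck cargo after withdrawing auxin, because clusters can form within hours.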